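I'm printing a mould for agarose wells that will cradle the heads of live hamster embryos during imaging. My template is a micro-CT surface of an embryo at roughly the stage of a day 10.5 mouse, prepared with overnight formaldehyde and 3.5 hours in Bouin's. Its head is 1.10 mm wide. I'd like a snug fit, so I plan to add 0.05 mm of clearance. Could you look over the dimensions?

Those wells will probably be too narrow. Bouin's can leave embryonic mouse heads at about three quarters of their living linear size, so even a conventional 10–20% allowance would be tight.

Divide the template's lengths by 0.735, which means scaling it to about 136%. That makes the head roughly 1.5 mm wide. Add your clearance afterwards.

Treat this as a prototype. The factor describes overall centroid size in mice, width may behave differently, and findings differ among labs. Photograph some hamster embryos submerged in a consistent pose when fresh, fixed and scanned. Using the same landmarks, divide the final mean centroid size by the fresh mean, and do likewise for width.

Superimpose the landmarks too, because enlarging a distorted head gives you a distorted well. If you need a new template, try overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast. Such mixtures lose only around 2–8%, although you must still check contours, since heads can keep their size and deform during scanning in air.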